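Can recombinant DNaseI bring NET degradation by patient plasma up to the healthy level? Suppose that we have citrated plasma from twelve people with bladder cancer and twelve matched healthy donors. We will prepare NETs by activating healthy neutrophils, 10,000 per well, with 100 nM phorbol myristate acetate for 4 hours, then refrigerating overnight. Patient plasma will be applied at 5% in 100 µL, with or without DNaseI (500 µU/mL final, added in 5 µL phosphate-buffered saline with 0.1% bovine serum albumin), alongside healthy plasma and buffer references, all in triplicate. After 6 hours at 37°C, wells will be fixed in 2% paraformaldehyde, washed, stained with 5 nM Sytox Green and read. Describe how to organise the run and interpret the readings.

I start with what is measured: washing removes digested fragments, so lower Sytox fluorescence means more degradation. Fixation also lets the dye into intact nuclei, and washing can detach NETs, so I want identically handled buffer wells and an excess-DNase control to define the usable range. Since 5 nM is little dye, I would confirm that signal falls when fewer neutrophils are plated.

Next I wonder about citrate, because DNaseI needs calcium and magnesium. At 5% plasma, citrate is roughly 0.5 to 1 mM. That matters in cation-free saline, but a diluent supplying both ions in millimolar amounts should cope. The 5 µL addition changes little, provided the other wells receive the same vehicle.

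Is the dose enough? It is only 50 µU per well, but the healthy plasma's own enzyme is diluted twentyfold too. The supplement corresponds to 10 mU per mL of undiluted plasma, so I can't dismiss it as trivial, although units vary between assays.

The three plasma conditions need 108 wells, so I would use two plates with six matched pairs each, keeping every patient's treated and untreated wells together. Both plates get the same neutrophil preparation, plus buffer, DNaseI-only, excess-DNase and cell-free wells, with gentle washing and identical timing and gain.

After subtracting background and averaging triplicates, I would calculate degradation as 100 × (1 − sample/buffer), then compare each patient with and without enzyme, and both values with the healthy donors. If patients have a DNase deficit, I expect their untreated wells to be brighter and supplementation to move them towards healthy values. I would call that restoration if the confidence interval for the remaining gap lies within a margin chosen beforehand. Whether this dose gets all the way needs the experiment. A shortfall would call for a dose titration before blaming plasma inhibitors, and full rescue would demonstrate correction in diluted plasma in vitro.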